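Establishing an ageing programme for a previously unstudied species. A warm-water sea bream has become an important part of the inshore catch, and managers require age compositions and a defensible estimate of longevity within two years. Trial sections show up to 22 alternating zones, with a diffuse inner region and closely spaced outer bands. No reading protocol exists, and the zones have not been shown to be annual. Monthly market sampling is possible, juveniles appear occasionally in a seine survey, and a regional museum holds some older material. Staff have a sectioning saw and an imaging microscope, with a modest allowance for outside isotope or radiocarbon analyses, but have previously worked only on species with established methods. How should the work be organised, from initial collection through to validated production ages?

Run validation alongside protocol development, treating the first annulus, zone periodicity and longevity as separate questions.

1. Start collecting about 30 fish monthly for 18 months, recording length, sex and gonad stage and keeping both otoliths. Seek out very large fish, and take random length frequencies from the catch.

2. In the first three months, compare transverse sections of 0.2 to 0.4 mm under reflected and transmitted light. Draft an illustrated protocol with an experienced sparid reader.

3. Locate the first annulus using seine juveniles, daily increments and spawning dates. Its typical radius will guide readers through the diffuse centre.

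4. Test periodicity by scoring edges blind to month, separately by age group. If no annual cycle emerges, try oxygen isotope profiles or oxytetracycline marking.

5. By month nine, submit 15 to 20 cores for radiocarbon, favouring the heaviest otoliths, plus about ten dated juveniles as references, including museum material. Otolith edges from young adults with known capture dates can fill gaps if adults and juveniles share the same water. Check any published coral curve against these references, since even a tight one can sit too high on the post-bomb decline and make fish seem younger. Core dating tests the crowded outer bands, where edge scoring fails, though it will not resolve one-year errors.

6. Build a 200-fish reference set, aiming for no bias between readers and a CV below about 7%.

7. From month 18, produce age-length keys, rereading 20% blind. Pool uncertain older ages in a plus group, and report the oldest validated age separately from the highest count.

Many sea breams change sex, so check before splitting keys by sex.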